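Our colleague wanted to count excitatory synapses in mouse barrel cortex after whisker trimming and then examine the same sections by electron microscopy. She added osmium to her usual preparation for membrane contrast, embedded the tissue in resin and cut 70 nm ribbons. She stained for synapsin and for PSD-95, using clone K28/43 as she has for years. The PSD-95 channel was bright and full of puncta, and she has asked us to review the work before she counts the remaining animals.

The counting should wait, because adding osmium changed which antibodies can be trusted. K28/43 gives dense nonspecific labeling after osmium, so plentiful puncta say little about synapses. Tissue history matters too. Without osmium, this clone works in embedded mouse and surgical human cortex but loses almost all specific signal in autopsy cortex, where K28/77, K28/74 and K28/37 work. Since such failures can be particular to a clone, she should retest its siblings from the same immunization on her own blocks.

1. She should obtain K28/38, K28/74, K28/86 and K28/91, which tolerate osmium. Protocol changes come later, since weaker fixation can compromise other targets and removing resin damages the ultrastructure she wants to see.

2. Four candidates can go straight onto tissue. If the search grows to dozens, she can transfect about half of a COS-1 culture with PSD-95 and a marker, wait three days, and pellet, fix and embed the cells like her cortex. She would stain 400 nm sections in 96-well plates, score selective labeling of marked cells from 0 to 4, and keep clones scoring at least 2.

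3. She should titrate each candidate on serial 70 nm sections from several of her osmium-treated mice, co-labeling with synapsin and an independent PSD-95 antibody.

4. She should check that puncta usually span two or more sections, sit beside synapsin, and avoid nuclei and inhibitory synapses. Autofluorescent lipofuscin must be excluded.

5. With synapses defined by the reference marker, she should rank clones on both sensitivity, meaning synapses detected per unit volume, and specificity, meaning synapses detected divided by all the candidate's puncta. The second measure exposes a stain that is merely abundant.

6. If trimming appears to lower synapse density, she should reproduce the drop with a second clone before interpreting it.

She can keep K28/43 for mouse blocks prepared without osmium.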